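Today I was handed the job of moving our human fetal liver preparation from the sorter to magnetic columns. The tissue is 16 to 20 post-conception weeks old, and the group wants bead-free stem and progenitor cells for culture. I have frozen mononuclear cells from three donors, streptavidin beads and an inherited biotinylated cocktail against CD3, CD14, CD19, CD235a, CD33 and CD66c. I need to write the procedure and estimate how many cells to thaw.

Most people would run the whole cocktail and check CD34 purity in the flow-through. But purity could look respectable even with many of my stem cells stuck on the column. CD66c and CD33 are broadly present on fetal liver CD34+ cells at these ages, so I cannot count on either to remove just a committed fringe.

I will start with undepleted aliquots on the cytometer. Each cocktail marker gets its own channel, beside viability, CD34, CD38, CD45RA, CD90 and CD49f, with CD201 and GPI-80 if available. I will block Fc receptors and run adult blood mononuclear cells to judge brightness. My cutoffs must come from fetal fluorescence-minus-one controls, since the bulk of the cells could be positive.

After an asinh(x/cofactor) transform that leaves background as a single peak, I will put equal numbers of live singlets per sample into one UMAP and make sure fetal clusters draw on multiple donors. I will colour the CD34+CD38−CD45RA− region by each cocktail marker, concentrating on where stem markers coincide, then verify on ordinary plots donor by donor. For smears, I will note intensity too.

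The deciding number is marker-positive phenotypic stem cells divided by all phenotypic stem cells. Unless it is negligible, CD66c and CD33 stay out, and the same goes for any kit containing them. Beads need not respect my fluorescence cutoff, so I will also count stem cells before and after a small column run.

The number to thaw is the number wanted divided by the product of viability, CD34 fraction, recovery and the frequency of my rarest required gate among CD34+ cells. I will measure that combined gate directly.

The evidence here is slim, and it does not establish that CD66c-positive cells engraft. If the staining seems odd, I will revisit titration and unmixing and try another clone. Claims about potency must wait for sorted cells in functional assays.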